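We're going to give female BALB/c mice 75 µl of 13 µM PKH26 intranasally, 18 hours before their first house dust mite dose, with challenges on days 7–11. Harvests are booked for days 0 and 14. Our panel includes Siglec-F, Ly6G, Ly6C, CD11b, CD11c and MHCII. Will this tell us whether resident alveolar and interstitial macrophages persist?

Book days 8 and 11 as well, as reasonable times to inspect dendritic cells. Their gate becomes transiently PKH26-positive during challenges, which your dates can miss and the essentially negative monocytes and granulocytes won't reveal. On both days, include labeled saline controls, plus unlabeled mite-exposed controls to define positivity.

Add CD68, since your markers overlap between dendritic cells and interstitial macrophages. Keep CD68-high macrophages and exclude CD68-low dendritic cells before reading dye.

Both macrophage compartments should begin roughly 80% labeled. Assess persistence separately, against each one's day 0 value.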